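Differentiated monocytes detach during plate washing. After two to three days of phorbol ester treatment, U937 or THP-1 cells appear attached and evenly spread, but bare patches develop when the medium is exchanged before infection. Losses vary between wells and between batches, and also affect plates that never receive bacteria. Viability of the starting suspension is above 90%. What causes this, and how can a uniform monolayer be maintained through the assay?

The likeliest cause is shear or brief drying during medium exchange, made worse by batch differences in differentiation. Phorbol ester (PMA) treated cells can look well spread yet hold on weakly, especially U937.

In order of likelihood, the causes and fixes are:

1. Washing is too harsh. Replace vacuum aspiration with slow pipetting against the wall, leave about 30 to 50 µL in each well of a 96-well plate, and handle only a few columns at a time. Use warm medium or HBSS with calcium and magnesium, because cold PBS without them loosens cells.
2. Differentiation is incomplete. Use single-use PMA aliquots protected from light, and low-passage cultures kept below a million cells per mL. Compare 10, 25, 50 and 100 ng/mL for 48 hours, followed by 24 hours without PMA. Longer rests after low doses can let cells detach.
3. The layer is crowded or clumped and peels away. Start with about 50,000 cells per well in 96-well plates or 300,000 in 24-well plates. Mix PMA into the suspension before dispensing, and let plates settle on the bench for 15 to 20 minutes.
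4. The surface gives too little grip. Use tissue culture treated plastic, and coat with poly-D-lysine at 50 to 100 µg/mL if needed, particularly on glass.

To tell these apart, wash half of an uninfected plate as usual and half gently, photographing before and after. Holes at the same position in each well implicate the pipette or drying, widespread loss of rounded cells suggests poor differentiation, and lifting sheets suggest crowding. Crystal violet staining gives a quick measure of retention, and variation below about 15% between wells is a reasonable target.

If losses persist, differentiate in bulk, lift with Accutase and replate equal numbers of adherent cells the day before infection. You can also use repeated half-volume exchanges and add bacteria in a small volume. Either way, calculate the MOI from spare wells counted after washing.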